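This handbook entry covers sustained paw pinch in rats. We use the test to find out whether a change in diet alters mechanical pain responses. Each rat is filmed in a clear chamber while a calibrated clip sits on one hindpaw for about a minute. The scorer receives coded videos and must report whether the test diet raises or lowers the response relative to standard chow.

Most scorers would simply count licking, but intense shaking can displace it, making heightened pain resemble relief.

1. Time shaking and licking separately during the pinch, because one may replace the other.
2. Score licking for five minutes after release, because sensitized animals may continue after controls stop.
3. Read increased shaking with lingering licking as a stronger response. Infer relief only when responding falls, nothing replaces it, and movement is normal.
4. Plot shaking against licking for each pilot rat, because this guidance rests on limited mouse evidence.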